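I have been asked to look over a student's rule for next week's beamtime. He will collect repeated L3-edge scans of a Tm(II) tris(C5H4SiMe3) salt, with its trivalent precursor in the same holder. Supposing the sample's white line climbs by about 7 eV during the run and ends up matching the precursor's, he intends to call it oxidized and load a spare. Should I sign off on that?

My first thought is that this ligand set can make a good sample look trivalent. That happens with Gd, Tb, Dy, Ho, Er and Lu, where the extra electron goes into 5d and the white line falls by about 2 eV at the very most. With one of those, I would want to see whether the precursor's shoulder was missing from the second derivative before anyone threw a sample away.

His metal is thulium, though. It takes the electron into 4f, so intact Tm(II) peaks 7–8 eV below Tm(III). The two are well separated, and a climb of that size means what he thinks it means. The shoulder would be no help anyway, since thulium keeps it on reduction.

What he needs, then, is the ordinary comparison done carefully.

First, he should load both materials without air contact and reference every scan to the same foil, so that they share an energy scale.

Second, he should combine vacuum, an unfocused beam and cooling to 8–100 K. The samarium analogue survives for hours like that, yet oxidizes in seconds in a focused beam at room temperature under argon. I would give thulium the same care.

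Third, he should subtract the background and normalize each scan in the same way, then overlay the scans individually on the precursor's. Averaging too early would blur any change during the run.

Fourth, he should read the peak positions. A line 7–8 eV below the precursor's belongs to Tm(II). Growth at the trivalent position at its expense means oxidation is under way, and only scans from before that growth should go into the divalent average.

I will sign off on his rule. If the line moves up to match the precursor's, he should log the sample as oxidized, check the seal and cooling, and load the spare.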